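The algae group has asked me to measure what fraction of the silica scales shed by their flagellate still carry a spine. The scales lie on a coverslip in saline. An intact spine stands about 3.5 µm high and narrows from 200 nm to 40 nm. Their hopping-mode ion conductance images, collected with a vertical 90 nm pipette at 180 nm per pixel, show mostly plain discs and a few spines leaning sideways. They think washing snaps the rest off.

I cannot score plain discs as broken yet. An upright spine has walls just arctan[(200 − 40)/(2 × 3500)], or 1.3°, from vertical, and its point is smaller than the aperture and much smaller than a pixel. Instead of producing a widened peak, it may leave the current above the setpoint until the pipette reaches the disc. Leaning spines expose their sides to the opening, which could explain why only they appear. Finer pixels would not improve wall sensitivity.

I will lower the pipette and its hopping direction to θ = 40° above the glass. For height H, hops must exceed H/sin θ, about 5.4 µm. Shadows will extend H/tan θ, about 4.2 µm, so I will also rotate the coverslip. After slope correction, I will convert the step-like traces using height = w sin θ + u cos θ, with w back along the pipette and u perpendicular and upward.

This effect is only sparsely documented, so electron microscopy of scanned and unscanned scales will check both my counts and possible pipette damage.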